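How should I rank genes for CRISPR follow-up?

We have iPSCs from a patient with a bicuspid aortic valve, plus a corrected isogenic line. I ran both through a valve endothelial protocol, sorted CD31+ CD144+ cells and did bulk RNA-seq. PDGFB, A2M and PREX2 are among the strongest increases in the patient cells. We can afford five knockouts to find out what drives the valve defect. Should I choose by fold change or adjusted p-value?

Hold off on either ranking. Those three genes are vascular-enriched, and your gate collects vascular cells alongside endocardial ones. Bulk expression is roughly (1 − f)E + fV, where f is the vascular fraction and E and V are the endocardial and vascular levels. Your patient line may simply have a higher f.

Differentiate again and sort live CD144+ singlets into LEPR+ CLDN5− (endocardial, including valve) and CLDN5+ (vascular) fractions, recording f for every batch. Don't swap in NPR3, as valve endothelium lacks it. Use extracellular-epitope antibodies, fluorescence-minus-one controls and a live vascular positive control, because many CLDN5 antibodies cannot stain intact cells.

The sort has had little validation, so try it on both lines first. qPCR should show CDH5 in both fractions, with more LEPR and ART4 and less CLDN5 and A2M in the endocardial one.

Then sequence and choose targets that still differ between genotypes within that fraction, remembering that it can include chamber endocardium. A reproducible shift in f deserves separate follow-up as a possible effect on cell fate.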